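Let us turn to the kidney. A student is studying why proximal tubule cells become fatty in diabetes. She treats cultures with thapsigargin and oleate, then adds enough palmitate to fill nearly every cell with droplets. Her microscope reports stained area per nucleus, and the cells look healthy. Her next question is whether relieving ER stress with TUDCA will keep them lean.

She should ask that at several palmitate doses, because the dose giving the most droplets can conceal a chaperone's effect completely. Holding oleate constant, she can try 0, 50, 100 and 200 µM, although kidney cells may need another range. Each dose gets fat alone, fat plus thapsigargin, and both of those with TUDCA pretreatment. Subtracting fat alone from fat plus thapsigargin reveals what the stressor adds. She should find the lowest dose with a clear gap, then ask what fraction of that gap TUDCA closes.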